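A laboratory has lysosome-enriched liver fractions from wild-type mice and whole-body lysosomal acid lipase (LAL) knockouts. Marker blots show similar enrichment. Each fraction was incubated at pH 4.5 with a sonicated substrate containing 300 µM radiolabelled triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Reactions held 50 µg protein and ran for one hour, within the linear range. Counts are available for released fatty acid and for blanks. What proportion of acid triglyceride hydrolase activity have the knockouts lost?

Begin with the sources of the fatty acid. Let L be the rate of fully activated LAL, a the fraction of that rate which the emulsion supports, and R the rate of other acid lipases. Then the expected rates are:

W = aL + R(wild type)

K = R(knockout)

Subtracting gives W − K = aL + R(wild type) − R(knockout).

LAL depends on negatively charged phospholipids. When phosphatidylcholine is the sole emulsifier, a is small, and a higher R in knockout fractions can cancel the gap altogether. This substrate, however, contains phosphatidylinositol and bis(monoacylglycero)phosphate, both negatively charged. LAL has the surface it needs, so the ordinary comparison applies.

1. Counts arise from enzymatic release plus background. Subtract the blank from each reaction.
2. Net counts are proportional to the fatty acid sampled. Divide by the counts per nanomole of fatty acid, and correct for extraction recovery and the portion counted.
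3. Product grows in proportion to time and protein in the linear range. Divide by one hour and 0.05 mg to obtain nmol per hour per mg.
4. Replicate tubes share an animal. Average them to give one value per mouse, then calculate the genotype means W and K.
5. Independent variances add. The standard error of W − K is therefore √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n its number of mice. Use Welch's method for the confidence interval.
6. Express the loss relative to the wild type as 100 × (1 − K/W) percent.

Report this percentage with both absolute rates and the substrate composition. The existing counts answer the question, and the assay needs no alteration.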